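On a quick reading, I'd have said that if mutant flies' eggs hatch about as often as those of their inbred parent stock, the mutation does embryos no harm. But the parent stock can itself hatch badly, apparently through very early arrest, while the mutant has a separate, later problem. Staging the embryos and adding heterozygous sisters as controls separates them.

What I take from this is that a default stock can introduce early trouble of its own and hide what a mutation does afterward.

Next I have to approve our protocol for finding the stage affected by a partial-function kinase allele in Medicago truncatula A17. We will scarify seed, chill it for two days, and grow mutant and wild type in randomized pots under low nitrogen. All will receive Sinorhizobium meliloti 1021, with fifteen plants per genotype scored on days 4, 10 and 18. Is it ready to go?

Our default stock is 1021, and it is less effective with A17 than it might be. It could stretch out the mutant's early development so that I diagnose an initiation defect and never see a later one. The resemblance to the flies is only in pattern, since this effect has no known mechanism and rests on little evidence. Also, the fly parent fails visibly, whereas our wild type may run to time. Another plant control wouldn't settle it, so I need to vary the bacterium.

I'll amend the protocol, because where a weak allele seems to fail can depend on its partner. Both genotypes will get a parallel set with highly compatible S. medicae WSM419, matched for density. We'll keep the dates, count primordia, white nodules and pink nodules separately, and ask whether the mutant's deficit differs between strains. I'll assign a stage from defects that appear with both, and name the strain beside any that don't.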